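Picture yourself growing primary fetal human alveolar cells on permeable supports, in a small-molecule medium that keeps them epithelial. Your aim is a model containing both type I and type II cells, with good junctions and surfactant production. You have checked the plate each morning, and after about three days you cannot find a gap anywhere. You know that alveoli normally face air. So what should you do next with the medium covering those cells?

You should keep them covered. Many of you will want to drain the top chamber, because air encourages surfactant production. But think about which cells you have so far. That first sheet is mostly type I-like. The type II cells appear on top of it over the following days, and they accumulate better under liquid. Drain it now and you finish with fewer.

So give the culture two phases. First, keep it submerged for seven to fourteen days from seeding, preferably fourteen, when about one cell in ten should be type II. Don't wait indefinitely, because they dwindle in the third week. Second, remove the apical medium and feed from below for another seven to fourteen days. That matures the junctions and surfactant production.

The evidence for these dates is narrow, so check each lot. Stain submerged inserts on days 3, 7, 14, and 21, count HTII-280+ cells against total nuclei and area, and put your airlift at the plateau. Don't count by surfactant proteins, since nearly all these immature cells express them.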